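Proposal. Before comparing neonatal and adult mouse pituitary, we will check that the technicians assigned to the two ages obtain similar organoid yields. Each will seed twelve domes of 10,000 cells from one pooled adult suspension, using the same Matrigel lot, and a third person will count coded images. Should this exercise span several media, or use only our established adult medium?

Review. Biased scoring would be most reviewers' objection, but the coding deals with it. I paused instead over the single inherited recipe, since a shared condition favours whichever candidate it happens to suit. In yeast extracts, for instance, desalting can reverse which of two energy sources supports more protein synthesis.

That distortion requires candidates with different needs. Your later age comparison has them: adult medium suppresses neonatal outgrowth and masks the difference, so both ages will also need a medium reduced to RSPO1, EGF, p38 inhibitor and cholera toxin.

Here, however, both technicians draw adult cells from the same tube, so neither starts with cells less suited to the recipe. Extra media would only spread the domes more thinly. Take the second option, feed all twenty-four domes with adult medium on one schedule, and compare the counts.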